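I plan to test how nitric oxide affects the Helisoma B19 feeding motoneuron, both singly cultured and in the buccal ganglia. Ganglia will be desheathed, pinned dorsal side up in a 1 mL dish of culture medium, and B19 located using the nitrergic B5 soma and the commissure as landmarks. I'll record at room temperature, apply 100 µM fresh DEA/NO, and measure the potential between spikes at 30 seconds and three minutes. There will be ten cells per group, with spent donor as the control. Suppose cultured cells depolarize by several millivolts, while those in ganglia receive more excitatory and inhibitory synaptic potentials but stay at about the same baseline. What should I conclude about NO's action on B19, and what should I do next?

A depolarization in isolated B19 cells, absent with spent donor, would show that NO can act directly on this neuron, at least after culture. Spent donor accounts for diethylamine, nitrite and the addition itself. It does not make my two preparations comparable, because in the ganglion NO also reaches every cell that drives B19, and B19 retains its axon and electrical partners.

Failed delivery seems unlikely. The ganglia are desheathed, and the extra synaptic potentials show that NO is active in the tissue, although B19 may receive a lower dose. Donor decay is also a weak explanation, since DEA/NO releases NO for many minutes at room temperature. Do the two preparations start from the same NO level, though? A single cultured B19 has no neighbours supplying it, whereas in the ganglion it lies near the nitrergic B5. Steady release could already hold B19 at its full response, leaving nothing for the donor to add. The extra synaptic potentials don't exclude this, since other cells may be further from saturation, and they don't establish that excitation and inhibition cancel a direct effect.

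The clean test removes the tissue's own NO while leaving its targets working. Lowering calcium would disturb synthesis, synapses and possibly the responding channels together. I'll instead inhibit NO synthase in one group of ganglia, incubate another in vehicle for the same time, and compare their responses to 100 µM DEA/NO at both time points. If depolarization returns only after inhibition, occlusion is supported. Until then, I'll report a direct action in culture and treat the flat baseline as no proof that NO is inactive on B19 in place.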